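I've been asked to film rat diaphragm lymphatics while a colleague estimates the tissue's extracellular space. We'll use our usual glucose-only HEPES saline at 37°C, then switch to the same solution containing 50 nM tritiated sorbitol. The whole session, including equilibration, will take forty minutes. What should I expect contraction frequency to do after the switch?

A supposedly passive compound is entering the bath of a beating vessel, which makes me pause. Supporting ingredients can disturb a process when there is so much of them that weak interactions become substantial. Sorbitol does this when used as an osmolyte in these very lymphatics: exchanging 16.5 mM glucose for it cuts frequency by about a fifth, a loss easily attributed to something else.

But that problem depends on abundance, and our concentration is nanomolar. It is over 300,000 times lower, displaces no glucose and adds nothing an osmometer could detect. For practical purposes, this remains a glucose-only preparation, and those hold their rhythm for about fifty minutes.

I therefore expect frequency to stay near baseline throughout our forty. I'll keep the sorbitol tracer, make the switch as planned and count contractions in the ordinary way.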